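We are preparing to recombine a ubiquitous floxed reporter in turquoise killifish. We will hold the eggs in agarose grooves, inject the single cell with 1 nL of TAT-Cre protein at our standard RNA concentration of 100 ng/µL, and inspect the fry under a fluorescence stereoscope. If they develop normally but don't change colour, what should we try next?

Best answer: You have carried a concentration over from a reagent that cells amplify to one that they don't. Ribosomes make many enzymes from each message, but nothing tops up an injected enzyme, so the same mass probably goes much less far.

Your 100 pg is ineffective in zebrafish, and I suspect it would be in killifish too. Rebuilding the reporter at that point could waste months.

Raise the dose about tenfold first. Zebrafish take 1 ng, making around two thirds of carriers healthy and wholly switched, whereas 0.5 ng mainly gives mosaics. Since your species may differ, inject 1 nL at 0.5, 1, 2 and 5 µg/µL, with mock-injected siblings to reveal any toxicity. Pick whichever yields the most normal fry showing only the new colour.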